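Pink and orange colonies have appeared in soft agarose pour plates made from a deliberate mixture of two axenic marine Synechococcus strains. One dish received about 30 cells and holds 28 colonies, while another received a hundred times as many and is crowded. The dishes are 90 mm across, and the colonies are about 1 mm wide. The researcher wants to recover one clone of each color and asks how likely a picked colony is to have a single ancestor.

A quick pick from the crowded dish could mistake two merged colonies for a clone. The risk follows from how cells land.

Suppose N founders scatter independently over area A. Viewed from above, the number of neighbors within distance d of a given founder is approximately Poisson, with mean m = Nπd²/A. The probability of having none is exp(−m). Taking d = 2 mm as picking clearance and A ≈ 6,400 mm², the sparse dish gives m ≈ 0.055, so about 95% of colonies stand alone. With 3,000 founders, fewer than 1% do.

Spacing would not ensure purity if heterotrophs were present, since they can probably swim through soft agar. That situation calls for drying drops of about one cell on a 0.2 µm filter above embedded live helpers. Both parents here are axenic, so there are no accompanying bacteria to escape.

Pick a well-separated colony of each color from the sparse dish as usual. Its colony count is close to the input, supporting single-cell origin. Grow the picks in sterile medium and perform routine purity checks.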